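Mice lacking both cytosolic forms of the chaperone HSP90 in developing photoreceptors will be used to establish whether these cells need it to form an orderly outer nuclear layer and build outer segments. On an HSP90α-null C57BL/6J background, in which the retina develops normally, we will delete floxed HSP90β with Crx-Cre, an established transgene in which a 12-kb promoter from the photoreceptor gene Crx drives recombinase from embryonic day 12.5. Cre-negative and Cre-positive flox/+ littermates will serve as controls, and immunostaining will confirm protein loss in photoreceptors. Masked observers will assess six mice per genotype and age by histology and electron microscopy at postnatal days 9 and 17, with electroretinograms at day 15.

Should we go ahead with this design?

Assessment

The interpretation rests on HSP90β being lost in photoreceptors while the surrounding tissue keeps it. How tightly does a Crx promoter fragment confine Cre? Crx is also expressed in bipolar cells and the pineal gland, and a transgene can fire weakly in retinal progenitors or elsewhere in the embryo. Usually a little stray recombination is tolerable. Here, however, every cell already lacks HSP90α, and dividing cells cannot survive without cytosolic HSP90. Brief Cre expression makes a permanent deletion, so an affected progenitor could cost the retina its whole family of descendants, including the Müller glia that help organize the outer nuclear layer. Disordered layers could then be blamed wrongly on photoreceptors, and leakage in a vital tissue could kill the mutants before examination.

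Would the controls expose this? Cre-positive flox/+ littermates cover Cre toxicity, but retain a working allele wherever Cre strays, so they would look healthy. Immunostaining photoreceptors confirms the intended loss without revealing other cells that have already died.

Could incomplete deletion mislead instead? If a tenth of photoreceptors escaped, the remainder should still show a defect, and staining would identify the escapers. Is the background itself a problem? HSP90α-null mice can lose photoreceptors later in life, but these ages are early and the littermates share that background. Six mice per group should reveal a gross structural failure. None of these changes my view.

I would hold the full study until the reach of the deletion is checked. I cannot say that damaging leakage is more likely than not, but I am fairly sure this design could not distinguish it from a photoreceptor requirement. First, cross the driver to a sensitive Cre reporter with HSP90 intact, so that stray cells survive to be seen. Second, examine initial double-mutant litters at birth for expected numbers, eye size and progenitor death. But would spared progenitors and normal newborn eyes be enough to clear the driver? Photoreceptors also depend on the adjacent pigment epithelium, whose failure might disturb their layering and outer segments only after birth. Illness from deletion elsewhere could emerge just as late. Newborn litters could therefore reassure me falsely, and the reporter must be read in that epithelium specifically.

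Reasoning identifies the tissue to worry about, but the answer comes only from experimental results in these mice. The 12-kb transgene is active in pigment epithelium and parts of the brain, and removing essential genes with it can yield retinal whorls and poor growth. That rests on little evidence, and the epithelium's part in the whorls is unproven. BAC-Crx-Cre, a 219-kb construct, gives early photoreceptor deletion with no detectable epithelial recombination.

My decision is therefore to replace the driver with BAC-Crx-Cre and spend the reporter cross on that line. Start the full study once it labels photoreceptors while sparing pigment epithelium and Müller glia. I am reasonably confident this will make the layering result interpretable.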